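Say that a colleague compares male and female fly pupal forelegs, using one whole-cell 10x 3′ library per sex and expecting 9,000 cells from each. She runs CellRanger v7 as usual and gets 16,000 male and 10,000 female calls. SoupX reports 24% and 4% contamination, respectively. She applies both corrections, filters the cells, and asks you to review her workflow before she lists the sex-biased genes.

The male correction needs another look. Excess low-UMI calls are routine in this tissue and can inflate SoupX's estimate. If that has happened here, too many male counts have been subtracted, which could distort the sex comparison. Filtering afterwards does not restore them.

She should re-estimate both libraries using their top 9,000, 10,000 and 11,000 barcodes, and search the omitted ones for markers of their own. If the male value stays high, she should investigate real contamination or marker choice. If it falls but those barcodes have distinct markers, she should first try keeping them while estimating from confident cells.

If it falls to a steady level without such markers, she should reprocess with `--force-cells=10800`, going higher if the low peak vanishes from the log-UMI histogram. The female library needs no cap if its value stays low.

She can then cut away each remaining low peak at its trough, keep cells with at least 450 genes and no more than 10% mitochondrial reads, and compare the sexes using the newly corrected counts.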